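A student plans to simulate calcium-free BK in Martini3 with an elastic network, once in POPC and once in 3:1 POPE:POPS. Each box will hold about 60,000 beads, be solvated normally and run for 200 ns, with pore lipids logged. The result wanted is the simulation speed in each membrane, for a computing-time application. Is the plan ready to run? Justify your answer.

Model answer: The setup restrains a protein whose cavity would normally rearrange and empty, and such models can remain in the wrong state. BK's pore can stay hydrated in Martini3, possibly because of the network, which lowers lipid entry and can yield a membrane difference that a dry pore lacks.

That may well happen here, but it misleads only when a conclusion rests on the pore's contents. The student wants speed, which depends on box size, time step, interaction settings and hardware. Exchanging a few dozen beads at most, among 60,000, makes no practical difference to the work per step.

The plan is ready. The student should solvate normally, run both boxes on the intended hardware with production output settings, discard the start-up period from the timing, and quote nanoseconds per day.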